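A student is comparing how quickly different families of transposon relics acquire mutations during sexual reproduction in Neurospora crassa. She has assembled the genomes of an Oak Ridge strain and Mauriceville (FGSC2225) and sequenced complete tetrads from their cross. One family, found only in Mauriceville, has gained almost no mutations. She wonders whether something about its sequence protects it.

Question 1. Which fact about this family matters most?

All its copies entered the cross in Mauriceville, a natural rid mutant largely lacking repeat-induced point mutation (RIP). That whole genome gains roughly 5 mutations per cycle, whereas a proficient one gains roughly 135. Even a susceptible family could emerge untouched.

Question 2. Would heavy mutation elsewhere in the same tetrads prove that the family was exposed to RIP?

It would not, because RIP precedes nuclear fusion and Oak Ridge does not rescue Mauriceville. She should count each 2:2 mutation once, identify its parent from flanking markers, and examine each genome for clustered C-to-T or G-to-A changes in duplicates.

Question 3. How can she compare families fairly?

She should cross several copies of the family into a proficient background, select progeny with functional rid, and cross again. Each family's rate per base is its count divided by the product of simulated-mutation recovery, total family length, and number of asci, using proficient genomes only. Because rid's role has not been separated from strain background, she must confirm that other repeats mutate in the new host.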